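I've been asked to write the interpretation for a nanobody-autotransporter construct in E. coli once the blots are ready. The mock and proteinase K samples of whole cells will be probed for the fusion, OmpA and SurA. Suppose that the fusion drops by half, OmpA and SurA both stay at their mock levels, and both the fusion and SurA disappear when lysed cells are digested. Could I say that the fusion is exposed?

Yes, I could. I would distrust a halved band if SurA had fallen similarly, which happens with nanobody fusions in MC1061 even when OmpA looks untouched. But here SurA is fully retained in the same samples, and the lysate shows that the enzyme can destroy it. That leaves no periplasmic background to set against the fusion's loss, so the ordinary reading holds. I see no reason to alter the induction or the digest. I'll write that about half the fusion is accessible from outside and proceed to the routine staining of unpermeabilized cells.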